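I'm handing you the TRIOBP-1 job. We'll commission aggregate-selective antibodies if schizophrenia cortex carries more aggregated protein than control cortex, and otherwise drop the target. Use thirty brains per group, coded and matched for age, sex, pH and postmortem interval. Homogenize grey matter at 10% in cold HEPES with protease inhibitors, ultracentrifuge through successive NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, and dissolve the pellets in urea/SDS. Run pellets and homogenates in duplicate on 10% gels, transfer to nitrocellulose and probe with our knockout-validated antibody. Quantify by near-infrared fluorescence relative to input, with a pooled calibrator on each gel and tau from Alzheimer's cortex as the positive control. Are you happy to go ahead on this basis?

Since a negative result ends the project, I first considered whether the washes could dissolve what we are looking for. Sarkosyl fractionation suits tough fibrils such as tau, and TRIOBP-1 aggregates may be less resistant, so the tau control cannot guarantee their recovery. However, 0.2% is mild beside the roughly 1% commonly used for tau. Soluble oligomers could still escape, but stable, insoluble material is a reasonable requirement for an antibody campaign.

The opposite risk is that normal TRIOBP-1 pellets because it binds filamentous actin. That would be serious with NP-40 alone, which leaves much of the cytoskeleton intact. Salt and sarkosyl will remove some of it, but would they remove enough? The mildness that protects aggregates may also spare actin filaments and their partners. Functional TRIOBP-1 is likely to be far more plentiful than aggregated protein, so a small surviving share could supply most of the pellet signal. The antibody would recognize both forms, dividing by input would not separate them, and tau would be recovered either way.

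This background need not be equal between groups. If disease reduces actin binding, or moves protein out of the functional pool, that loss could hide a gain in aggregates or even make patients read lower than controls. Normalizing to actin would not tell us which form had changed. Since a flat or reduced signal ends the project, the risk is too large to leave untested.

I would go ahead only with a more stringent fractionation, established on pilot tissue. Start with Triton and dense sucrose washes, high salt with DNase, and two washes in 0.5% sarkosyl. Accept the method when the pellet has no detectable actin but still holds aggregated tau, then compare the sixty coded brains on that fraction before commissioning or dropping anything.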